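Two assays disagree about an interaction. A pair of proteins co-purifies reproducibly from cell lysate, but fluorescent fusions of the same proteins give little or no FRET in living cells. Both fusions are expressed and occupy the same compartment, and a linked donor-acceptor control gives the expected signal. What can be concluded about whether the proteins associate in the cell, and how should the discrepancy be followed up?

The proteins may well associate in cells, but neither result settles it. Co-purification shows that they can share a complex in lysate, while FRET requires the fluorophores to lie within roughly 10 nm, and usually nearer 5 nm for a strong signal. Many real complexes fail that test. The linked control validates the measurement, but says nothing about the geometry or abundance of this complex.

I would consider these explanations, in order:

1. The fluorophores are too far apart or poorly oriented, perhaps because a third protein bridges the pair. Test N- and C-terminal fusions in all combinations, using a structure or prediction to choose the closest ends.
2. Too few donors have an acceptor-bound partner, because binding is weak, conditional or diluted by endogenous protein. Put the donor on the limiting partner, titrate the acceptor to several-fold excess, and measure donor lifetime if possible. Depleting the endogenous proteins can help.
3. The fluorescent tags block binding. Repeat the co-purification with the exact FRET fusions, and check by blot that they are full length. If they no longer bind, move the tags or lengthen the linkers.
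4. The association arises after lysis or through nucleic acid. Express the proteins in separate cultures, mix at lysis, and compare recovery with co-expression, with and without nuclease. Binding after mixing shows that the complex can form in the tube, although it does not exclude binding in cells.

Start with the co-purification of the fusions, adding the mixing and nuclease samples to the same experiment. This takes a few days and shows whether new FRET constructs are worth making.

If FRET remains negative, use a method less dependent on geometry. Tethering one protein to mitochondria and looking for recruitment of the other is simple and works in living cells, while proximity labelling better suits transient or bridged associations. A positive result that disappears with an interface mutation, at near-endogenous expression, would be convincing evidence.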